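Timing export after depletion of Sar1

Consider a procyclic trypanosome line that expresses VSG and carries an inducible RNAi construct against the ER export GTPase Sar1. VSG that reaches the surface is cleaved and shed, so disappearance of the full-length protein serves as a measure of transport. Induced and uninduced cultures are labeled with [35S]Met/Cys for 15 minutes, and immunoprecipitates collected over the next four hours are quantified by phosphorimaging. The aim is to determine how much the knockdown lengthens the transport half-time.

The conventional chase is a tenfold dilution into complete medium, but in some lines of this kind incorporation persists for as long as 30 minutes afterward. Newly labeled VSG then replaces what has left, and the starting reference is too small. An extra fifth of label delays the apparent halfway point by about a quarter.

The remedy is to arrest translation as the chase begins. Add nine volumes of prewarmed medium containing cycloheximide, mix, and chill the first sample at once, handling both cultures identically.

Because the effect is documented in only a few related lines, first establish whether the drug is needed. Sample both cultures at 0, 5, 10, 20 and 30 minutes, with and without it, and sum the full-length and shed signals. A constant drug-free sum permits dilution alone. A rising sum calls for the lowest effective dose, with 10–100 µg/mL final as a range to test.

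Fit three biological replicates to F(t) = exp(−kt), where F is the full-length fraction remaining, to obtain the half-time ln(2)/k. Compare late decay with and without inhibitor to detect effects on trafficking itself.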